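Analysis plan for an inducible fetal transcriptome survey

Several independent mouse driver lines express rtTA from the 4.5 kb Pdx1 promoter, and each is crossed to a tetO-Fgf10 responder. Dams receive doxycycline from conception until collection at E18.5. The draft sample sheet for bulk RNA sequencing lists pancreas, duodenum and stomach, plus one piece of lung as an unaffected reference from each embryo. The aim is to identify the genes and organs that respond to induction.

Lung will be reclassified as an expected expression site, with all five lobes inspected, sequenced and sectioned separately. Induction spans the lung's brief, weak Pdx1 activity, and FGF10 can apparently preserve the expressing cells. The resulting malformation may occupy only one lobe, so a single piece could either miss it or corrupt the reference. Doxycycline-exposed nontransgenic littermates will supply negatives. Transgene-specific RT-PCR and in situ hybridization at multiple levels will confirm local production. Direct Pdx1-FGF10 constructs affect roughly half of founders, but this system's rate is uncertain, so we will report recurrence across driver lines.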